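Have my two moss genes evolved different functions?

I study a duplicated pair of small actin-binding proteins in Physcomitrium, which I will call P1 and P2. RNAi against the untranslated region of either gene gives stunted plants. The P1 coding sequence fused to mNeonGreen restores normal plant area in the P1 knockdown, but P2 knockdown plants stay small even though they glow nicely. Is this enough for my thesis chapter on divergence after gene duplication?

Not yet, because you need to try P1 without mNeonGreen attached. A tag can reduce activity or get in the way of a partner, and the P1 knockdown may tolerate that handicap when the P2 knockdown does not. Complete self-rescue and bright plants cannot exclude this.

Clone the bare P1 and P2 coding sequences, leaving out the regions your RNAi targets, and put the fluorescent marker in a separate cassette on the same vector. Transform each knockdown with marker alone, P1, P2 or your current fusion. Measure area against both unrescued plants and control RNAi plants, and compare protein amounts on a western blot.

Should bare P1 restore the P2 knockdown, it can substitute at that level, and this argument for divergence disappears. Should it fail despite good expression and self-rescue, with P2 succeeding, you have support for a P2-specific role in growth. Assess P2 replacing P1 on its own merits.

Tagged and untagged versions often agree. The evidence for this reversal is limited and comes from cultured animal cells, so your side-by-side test is how to find out for moss.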